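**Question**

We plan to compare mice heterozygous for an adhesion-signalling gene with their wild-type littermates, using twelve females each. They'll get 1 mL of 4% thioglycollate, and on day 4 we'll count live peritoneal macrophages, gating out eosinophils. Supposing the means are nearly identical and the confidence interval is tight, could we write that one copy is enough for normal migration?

**Best answer**

You'd be inferring traffic from occupancy. Anything that slows the way out of a space raises its contents and flatters the way in. Drug-transport assays offer a possible example: a transporter blocker can raise the uridine measured in control cells, perhaps by trapping what is already inside.

Your mutation could be its own exit blocker. Macrophages need motility to leave the cavity as well as to reach it, so longer stays could make up for fewer arrivals, and you would clear a defective genotype.

You could claim normal accumulation only. That cancellation is unproven, but normal late counts can coexist with a real migration defect. On day 4, give each genotype either 1.25 µg LPS or PBS intraperitoneally and lavage four hours later. Provided wild-type counts clearly drop, test the genotype-by-treatment interaction on log counts. Run an MCP-1 transwell on unchallenged cells whatever you find. Write "normal" only if both assays' intervals fall within equivalence margins set beforehand.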